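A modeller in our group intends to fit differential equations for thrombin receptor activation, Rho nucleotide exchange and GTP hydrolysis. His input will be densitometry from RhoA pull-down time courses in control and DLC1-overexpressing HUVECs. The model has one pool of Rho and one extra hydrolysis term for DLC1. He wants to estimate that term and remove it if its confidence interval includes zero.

The fit could return zero for an enzyme that is working. Whole-culture pull-downs retain efficient RhoA activation in these cells, while DLC1 abolishes the thrombin response at their basal membrane. More blot time points would not supply the missing spatial information.

He needs single-cell traces from total internal reflection fluorescence imaging of weakly expressed dT-2xrGBD, which moves to active Rho. Sample control, DLC1-expressing and GAP-dead R677E cells every 10 seconds between minus 3 and plus 12 minutes. Normalize each tracked footprint to its prestimulus average, check vehicle and inert membrane marker traces, and compare groups at 2 minutes. These traces constrain relative changes, without giving resting activity or separating Rho isoforms.

Local inhibition is the favoured explanation, but a mixture of expressing and non-expressing cells could produce the same discrepancy. He should enrich uneven cultures and repeat both measurements at identical times. A separate, uninhibited compartment is justified only if the discrepancy persists and confocal imaging finds recruitment at other membranes.

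My recommendation is to retain the DLC1 term and fit it to the imaging traces.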